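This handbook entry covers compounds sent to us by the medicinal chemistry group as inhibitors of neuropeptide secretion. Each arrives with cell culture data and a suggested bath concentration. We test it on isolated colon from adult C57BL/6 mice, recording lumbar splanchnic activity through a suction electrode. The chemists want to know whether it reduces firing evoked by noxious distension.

Most people reach for the 100-second, 80 mmHg ramp, but its response lacks detectable substance P involvement, so active inhibitors can look inert.

1. Record two 0-40 mmHg references at 1 mL/h, because mild filling should spare peptide.
2. Apply treatment and fill to 120 mmHg over about 10 minutes, because substance P then supplies roughly a third of the response.
3. Divide evoked firing by the second reference's peak increase, so that treated and vehicle colons are comparable.
4. Confirm that 10 µM aprepitant reduces firing in separate colons, because the supporting evidence is limited.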